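A filter modelled on familiar examples throws out real cases that look different. I have been reading about SVAs, mobile DNA elements that sometimes carry neighbouring sequence to new sites. Demanding that this cargo be long and match one location undercounts it, since real segments can be tiny or shared with sibling insertions. Short ones can be recognised by comparison with candidate parents. The errors all fall on the atypical cases.

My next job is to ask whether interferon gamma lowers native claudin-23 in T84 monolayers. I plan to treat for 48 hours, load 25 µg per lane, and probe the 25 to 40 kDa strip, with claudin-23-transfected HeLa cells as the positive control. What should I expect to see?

I too have drawn my limits around a convenient example, so anything real outside them will go uncounted. My strip is the length cutoff, and the native protein is the unusual cargo. Treated and untreated lanes could both look empty, hiding any response.

The analogy can't give me the position. It happens that claudin-23 runs at 32 kDa in transfected HeLa but near 130 kDa in T84, probably as an SDS-stable oligomer, though the evidence rests on one antibody. I will therefore image the uncut membrane from 15 to 250 kDa, run two independent knockdowns beside a non-silencing control, and quantify whichever bands fall with depletion.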